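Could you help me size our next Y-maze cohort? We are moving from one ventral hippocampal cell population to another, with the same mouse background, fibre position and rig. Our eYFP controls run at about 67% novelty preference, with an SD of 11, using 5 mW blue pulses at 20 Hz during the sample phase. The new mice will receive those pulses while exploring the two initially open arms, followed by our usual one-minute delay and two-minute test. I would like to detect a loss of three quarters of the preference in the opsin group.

You can use your existing baseline. An earlier control mean becomes doubtful when light moves into the delay and test, where it can pull even opsin-free mice to chance. Your pulses remain in the sample phase and end before scoring, so you already have control data for the schedule you intend to run. No lowered baseline or extra timing pilot is needed.

1. Keep the score as it is. Divide novel-arm time by the total time in the novel and familiar goal arms and express it as a percentage. Your controls sit 17 points above the chance level of 50%.

2. Convert the effect of interest into points. Losing three quarters of that margin gives D = 0.75 × 17 = 12.75, which would put the opsin group at about 54%.

3. Calculate the group size. For 80% power with a two-sided 5% test, use approximately 16 × SD²/D². Here that is 16 × 121/162.6, or about 12 mice per group. Because this is an approximation, aiming for 13 usable animals is reasonable.

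4. Allow for your normal losses from missed injections and loose implants. If you lose about one in ten, prepare 15 per group. Write down the exclusion criteria before testing.

5. Run new eYFP controls alongside the opsin mice, with your established tethering, handling and light settings. Randomize virus assignment, counterbalance which arm is novel, and score blind to group. The historical mean serves for planning, while these concurrent controls provide the comparison.

6. Confirm that the new controls exceed 50%, then compare the groups and report the difference with its confidence interval. Check distance travelled and arm exploration during sampling too, since mice that explore less have less opportunity to learn.

If exploration is comparable and the opsin group shows less preference, the result supports an effect on encoding. You can go ahead and schedule the surgeries.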